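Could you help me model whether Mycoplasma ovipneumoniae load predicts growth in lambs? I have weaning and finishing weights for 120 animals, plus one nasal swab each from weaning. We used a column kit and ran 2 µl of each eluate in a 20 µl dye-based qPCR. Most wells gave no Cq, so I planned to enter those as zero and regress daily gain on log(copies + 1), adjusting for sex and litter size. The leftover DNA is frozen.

Remeasure the loads before fitting anything. Nasal extracts can inhibit qPCR even after column purification, so your zeros may include heavily colonized lambs. If snottier lambs give more inhibitory extracts, the growth association could be weakened or even reversed.

1. Run all 120 extracts neat and at 1:10, accepting either well if its melt peak is correct. Positives may increase severalfold.
2. Subtract neat Cq from diluted Cq. A difference clearly under 3.3, or a dilution-only positive, points to inhibition.
3. For those lambs, use ten times the diluted estimate, checking with a further dilution or a spike that the delay has gone.
4. Count dilution-only against neat-only positives, since the benefit is not established for every assay. If none are rescued and differences sit near 3.3, keep the neat values.
5. Fit your model with remaining nondetects treated as below the detection limit, and call the predictor nasal shedding.

Even corrected nasal results can miss most carriers. For the next cohort, swab the nasopharynx, which gives more target and less inhibition.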